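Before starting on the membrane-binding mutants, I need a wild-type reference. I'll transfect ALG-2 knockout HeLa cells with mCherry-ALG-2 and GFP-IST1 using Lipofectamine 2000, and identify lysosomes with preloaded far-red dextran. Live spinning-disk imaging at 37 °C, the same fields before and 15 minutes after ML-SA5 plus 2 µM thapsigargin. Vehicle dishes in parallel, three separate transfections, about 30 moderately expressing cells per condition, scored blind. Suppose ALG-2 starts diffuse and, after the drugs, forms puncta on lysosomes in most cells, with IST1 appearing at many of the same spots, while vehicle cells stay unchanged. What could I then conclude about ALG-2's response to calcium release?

The amounts and timing suit the question. Resting cytosolic calcium is roughly 0.1 µM, whereas ALG-2 responds in roughly the micromolar range. Thapsigargin can raise bulk calcium towards 1 µM, and concentrations near open TRPML1 channels can be considerably higher. Calcium binding and diffusion across a cell take seconds to tens of seconds, so 15 minutes allows ample recruitment. A transient response could fade by then, but that would hide puncta, and here they are seen.

One concern is that GFP-IST1 draws ALG-2 to lysosomes. Both proteins might be present at roughly micromolar levels, enough for binding to matter. However, the same IST1 is present before treatment and in vehicle dishes, where ALG-2 stays diffuse. To explain the result, IST1 would have to move independently after treatment and carry ALG-2 along. That is less likely than recruitment led by ALG-2, which binds calcium directly and can associate with membranes and ESCRT partners. Extra IST1 might stabilise puncta, but is unlikely to create the response.

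The drugs also mobilise two stores. The endoplasmic reticulum holds far more calcium overall, while lysosomal release acts locally, so their contributions cannot be separated. This limits claims about the source without weakening the reference.

The supported conclusion is that wild-type mCherry-ALG-2 moves from the cytosol to lysosomes in response to this calcium-mobilising treatment, with IST1 accumulating at many of the same sites. This is a sound baseline for mutants at matched expression, although it does not itself establish direct membrane binding or the order of recruitment.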